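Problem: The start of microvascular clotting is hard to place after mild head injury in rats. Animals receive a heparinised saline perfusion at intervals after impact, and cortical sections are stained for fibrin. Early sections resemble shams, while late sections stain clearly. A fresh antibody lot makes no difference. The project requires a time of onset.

The heparinised perfusion is the step to examine. Newly formed coagula can be mobile and brief, so flushing probably clears them and makes onset look late.

Omit heparin and image anaesthetised injured and sham rats at the early intervals, using fluorescent fibrinogen and two-photon recordings of 15–45 minutes. Score moving bright aggregates separately from fixed blockages, and date onset from the first excess over shams. This explanation is untested here, so perfuse and stain the same brains afterwards. Coagula visible only in life indicate a stage your sections miss.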